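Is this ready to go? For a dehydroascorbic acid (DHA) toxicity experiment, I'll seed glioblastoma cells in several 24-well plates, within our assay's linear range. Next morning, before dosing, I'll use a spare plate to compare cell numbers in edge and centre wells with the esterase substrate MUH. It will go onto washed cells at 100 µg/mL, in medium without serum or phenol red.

Best answer: Background from serum esterases is the usual concern, but washing and serum-free medium deal with that.

You are also letting an enzyme reaction stand in for a count, which goes wrong when a treatment changes the reaction itself. Strong peroxide, for instance, can darken a luciferase sensor of DNA damage, possibly through oxidation, while the damage signal persists. With DHA, glioblastoma wells can keep their MUH signal despite having up to half of the protein missing from the stained layer, perhaps because activity per cell rises. The two readouts agree for ascorbate, making this easy to overlook.

That discrepancy requires cells that have met DHA. Your spare plate is read before dosing, so DHA cannot affect it. Incubate at 37 °C for up to an hour, read at 355 nm excitation and 460 nm emission, and compare blank-corrected wells as planned.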